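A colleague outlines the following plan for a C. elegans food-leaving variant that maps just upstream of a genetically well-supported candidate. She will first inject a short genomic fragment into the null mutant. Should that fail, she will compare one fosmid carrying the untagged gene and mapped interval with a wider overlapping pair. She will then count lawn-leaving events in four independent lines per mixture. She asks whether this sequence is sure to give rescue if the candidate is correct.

Rescue data come from arrays assembled out of injected DNA, so each line's behavior reflects the sequences present, their copy number and how well the array is expressed. A correct gene can therefore fail, and this sound plan carries no guarantee.

Its precedent is exp-1, where a 70 kb fosmid pair reliably restores social behavior and neither clone does so effectively alone. That success belongs to the entire mixture, including its greater DNA dose and additional genes, and may not extend to her locus.

My main request is that both mixtures have the same target gene dose, total DNA and marker. If both clones in the pair carry the gene, she must count both toward its dose. Otherwise, better rescue could simply reflect more copies.

She should keep the smallest construct that works. If only the pair works, she should verify that inactivating the candidate within it eliminates rescue before shortening it. If nothing works, she should record the test as inconclusive and decide from independent alleles and complementation. With those additions, she should proceed.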